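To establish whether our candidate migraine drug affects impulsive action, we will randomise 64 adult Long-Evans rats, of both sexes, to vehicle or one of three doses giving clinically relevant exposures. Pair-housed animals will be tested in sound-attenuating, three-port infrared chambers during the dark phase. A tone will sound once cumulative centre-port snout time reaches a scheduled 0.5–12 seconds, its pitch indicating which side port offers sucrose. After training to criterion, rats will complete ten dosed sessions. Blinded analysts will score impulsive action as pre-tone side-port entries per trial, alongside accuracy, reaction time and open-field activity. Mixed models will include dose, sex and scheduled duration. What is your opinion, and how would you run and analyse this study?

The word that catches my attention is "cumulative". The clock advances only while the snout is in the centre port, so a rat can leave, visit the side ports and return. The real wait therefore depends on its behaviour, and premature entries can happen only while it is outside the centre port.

But does every failure to wait end at a side port? A rat can start to respond, stop and return to the centre with its accumulated time intact. That takes less effort than a full visit, and before the tone it has no way to know which side pays. Such incomplete responses could well outnumber completed ones, yet they score zero. A drug that increased them might be declared free of any effect on impulsive action.

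I would keep the animals, dosing and task, and make two changes to the analysis. First, I would use port timestamps to count pre-tone withdrawals that return without a side visit, per trial, as a main impulsivity outcome alongside side entries. Duration cutoffs set blind to dose would exclude beam flicker and the long absences that suggest disengagement, while open-field activity would help assess general hyperactivity. Second, I would test dose by scheduled duration for both outcomes, with a prespecified split near four seconds, since easy short holds could dilute an effect.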